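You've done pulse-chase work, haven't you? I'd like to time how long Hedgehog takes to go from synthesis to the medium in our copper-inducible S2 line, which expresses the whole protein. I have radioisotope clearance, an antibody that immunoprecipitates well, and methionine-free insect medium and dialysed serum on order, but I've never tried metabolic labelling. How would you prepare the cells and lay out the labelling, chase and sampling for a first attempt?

I haven't done bench work myself, but I'd start with a 20 minute pulse and an eight hour chase at 25 °C.

Overexpressed Hh can run short of cholesterol for cleavage even with serum, which could delay release. Try 1× cholesterol concentrate from a few days before induction and, if a blot shows better cleavage, include it in every medium through the chase.

Induce overnight with 0.5 mM copper sulphate, allowing about five million cells per time point. Wash twice and starve for 30 minutes in methionine-free medium with 10% dialysed serum, keeping copper present. Check that the medium lacks yeastolate, which supplies methionine. Label as one pool at ten million cells per mL with 200 µCi/mL of sulphur-35 methionine, using a charcoal trap for volatile radioactivity.

Spin gently, wash, and divide into 1 mL wells of complete medium with 5 mM cold methionine. Keep the serum, since lipoproteins help release Hh. Harvest whole wells at 0, 0.25, 0.5, 1, 2, 4 and 8 hours. Pellet the cells, spin the medium again to remove debris, and lyse in cold RIPA with protease inhibitors. Add 1% Triton to the medium to limit sticking.

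Preclear and immunoprecipitate both fractions, including an uninduced control, then run a 15% gel, dry it and phosphorimage. Expect the 45 kDa precursor to give way to 19 kDa ligand, with only a little reaching the medium. Plot released ligand as a fraction of total ligand, since cleavage removes some label. If the signal is weak, double the cells and expose longer before lengthening the pulse.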